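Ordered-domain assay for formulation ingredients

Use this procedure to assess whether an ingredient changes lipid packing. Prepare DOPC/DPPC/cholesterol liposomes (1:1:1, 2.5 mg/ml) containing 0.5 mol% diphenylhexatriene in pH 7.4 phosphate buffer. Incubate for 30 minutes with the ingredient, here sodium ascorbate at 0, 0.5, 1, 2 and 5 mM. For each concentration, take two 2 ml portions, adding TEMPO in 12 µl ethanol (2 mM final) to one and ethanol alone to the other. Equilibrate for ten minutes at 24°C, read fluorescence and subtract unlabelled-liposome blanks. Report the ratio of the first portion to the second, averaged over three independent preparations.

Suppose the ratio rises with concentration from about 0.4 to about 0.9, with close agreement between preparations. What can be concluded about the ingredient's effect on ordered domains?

Let's start with what the ratio responds to. Diphenylhexatriene sits in both ordered and disordered lipid, while TEMPO mainly enters disordered regions and quenches the probe there. We normally read a higher ratio as more probe sheltered in ordered domains. That only works if every sample contains the same amount of active quencher, and TEMPO quenches because it is a nitroxide radical.

So could our ingredient act on TEMPO directly? Ascorbate readily reduces nitroxides to hydroxylamines, which do not quench in this way. We have 2 mM TEMPO, and each ascorbate can reduce up to two molecules. Roughly speaking, 0.5 mM ascorbate could remove up to half, and the upper doses could remove practically all of it. At these concentrations and pH 7.4, the reaction takes seconds to minutes, so our ten-minute wait is ample for extensive loss. The bilayer offers little protection because TEMPO exchanges rapidly with the water.

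Now we imagine that the domains do not change at all. Without ascorbate we get 0.4, and as we add it the quencher disappears and the ratio climbs towards one. That is just what we see. The ethanol portion and unlabelled blanks cannot correct for this, and the same chemistry will recur in each preparation. By comparison, a real shift to 0.9 would require a very water-soluble anion to order most of the remaining fluid membrane at a few millimolar, which is unlikely.

We therefore cannot conclude anything about ascorbate's effect on ordered domains, and the rise most likely reports reduction of TEMPO. We can confirm this by following the loss of its EPR signal, or by finding the same rise in DOPC-only liposomes. To assess packing, we should use a readout without a nitroxide, such as diphenylhexatriene anisotropy or Laurdan polarisation, and the procedure should exclude ingredients that reduce TEMPO.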